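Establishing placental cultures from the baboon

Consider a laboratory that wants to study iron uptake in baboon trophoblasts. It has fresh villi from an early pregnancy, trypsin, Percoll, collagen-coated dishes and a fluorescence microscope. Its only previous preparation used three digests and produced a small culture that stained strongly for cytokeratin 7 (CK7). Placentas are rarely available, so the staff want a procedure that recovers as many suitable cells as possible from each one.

The most consequential choice is which digests to keep. Stopping early seems to protect against stromal contamination, yet in early rhesus villi it can sacrifice the best material. There, the first three digests may be less than half pure, whereas the next five can be much richer in cells and more than nine-tenths pure after separation and plating. This guidance comes from a single laboratory, so the baboon schedule must be established with a pilot.

1. Wash and mince the villi. Perform all digestions at 37 °C.
2. Incubate without agitation for 10 minutes in 0.1% trypsin, then for 10 minutes in 0.2%.
3. Perform six further rounds of 30 minutes in 0.2% trypsin with agitation.
4. At the end of every round, allow the fragments to settle, transfer the supernatant to its own tube, and add serum to 10%.
5. Pellet and resuspend each fraction, then pass it through gauze and nylon mesh.
6. Centrifuge for 20 minutes on a 30%/65% Percoll step gradient. Wash and count the interface cells.
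7. Seed a portion on collagen, and freeze another in 10% DMSO to assess recovery.
8. At 24 hours, stain simultaneously for CK7, vimentin and nuclei. Score 100–200 cells per field.
9. Calculate purity as 100 × (CK7-positive cells − double-positive cells) / total nuclei. Select fractions that reach 90% and also yield, attach and thaw well.

The subtraction matters because the chief impurity in early rhesus fractions expresses both markers. These cells are unidentified, and CK7 alone counts them as trophoblasts.

Set the endpoint where yield declines or vimentin-only cells increase. Record elapsed digestion time as well: rounds 4–8 cover minutes 50–200, and stronger enzyme may bring the useful period forward. Both the gradient and attachment may remove contaminants, so purity must be measured again if either is omitted.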